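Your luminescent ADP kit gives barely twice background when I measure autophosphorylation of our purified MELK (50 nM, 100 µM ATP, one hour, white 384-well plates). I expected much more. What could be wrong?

Probably nothing is wrong with the kit or the enzyme, because autophosphorylation makes very little ADP. Even ten phosphates per molecule of 50 nM MELK would give only 0.5 µM ADP, or 0.5% conversion of your ATP, so twice background is plausible. Recombinant MELK is also often extensively phosphorylated already, and some of your signal may be ATP hydrolysis without transfer to protein.

I would work through these in order:

1. Add a substrate so that the enzyme can turn over. Try 50 to 100 µM AMARA or ZIPtide peptide, titrating MELK from 1 to 100 nM with 10 mM MgCl2 and fresh 1 mM DTT, since MELK needs reducing conditions. Aim for 5 to 10% conversion.

2. Reduce the background. Ordinary ATP can contain as much ADP as your reaction produces, so use ultrapure ATP and try 10 to 25 µM. If the kit has an ATP depletion step, keep the specified volume ratios and magnesium concentration, mix well, spin the plate and allow the full incubation.

3. Check the enzyme if peptide doesn't help. Use a fresh aliquot, add 0.01% Tween-20 and 0.1 mg/mL BSA to limit adsorption, and avoid calcium, which can inhibit MELK. A commercial active preparation makes a useful comparison.

One plate will separate these possibilities. Run no enzyme, MELK alone and MELK with peptide, alongside standards representing 0, 0.5, 1, 5 and 10% conversion at the same total nucleotide concentration. Good standards and a strong peptide signal mean that all is well. Poor standards point to the ATP or detection reagents, while good standards with no peptide response point to the enzyme or buffer. Include wells with 1 µM OTSSP167, since signal that survives it suggests a contaminating ATPase.

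If you need autophosphorylation specifically, treat MELK with lambda phosphatase, remove or inhibit the phosphatase, and follow a time course by radiolabelled ATP, Phos-tag gel or intact mass. These measure phosphate on the protein directly.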